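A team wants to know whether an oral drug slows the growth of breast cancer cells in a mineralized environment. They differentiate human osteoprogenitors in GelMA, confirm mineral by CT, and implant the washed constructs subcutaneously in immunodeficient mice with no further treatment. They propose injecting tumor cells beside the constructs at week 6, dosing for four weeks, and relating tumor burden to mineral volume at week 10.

Question 1. Will this schedule test the drug in a mineralized environment?

Answer. It may well not. Without an osteoinductive factor, mineral formed in culture can remain visible during weeks 1 to 3 and be resorbed after about week 5. The tumor cells could arrive after it has gone, and its absence might be wrongly blamed on tumor-driven destruction.

Question 2. What should the team change?

Answer. They should add BMP-2 at implantation in every group, so that lasting bone forms, and confirm it by CT before injecting tumor cells. Without BMP-2, all measurements should finish by week 3, which cannot accommodate four weeks of dosing. Stronger mineralization in culture is no assurance of persistence.

Question 3. How can they check the target's lifetime, given that evidence on timing is slight?

Answer. They can scan tumor-free pilot implants weekly through week 5, and again at the intended endpoint, with a fixed threshold and a hydroxyapatite phantom. Multiplying mineralized volume by mean density and dividing by baseline content gives retention. Histology should confirm the result.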